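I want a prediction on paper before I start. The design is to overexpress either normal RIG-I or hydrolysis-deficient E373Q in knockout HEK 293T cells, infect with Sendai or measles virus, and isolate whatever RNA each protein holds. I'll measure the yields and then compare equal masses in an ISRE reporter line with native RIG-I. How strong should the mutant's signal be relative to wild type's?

RNA from this mutant's pulldown is abundant but fails to stimulate at a dose where wild type's clearly does. With around three times the yield, it's tempting to predict a third of the signal per nanogram. That arithmetic assumes viral RNA capture stays the same, and I can't assume it does. My prediction is a reading near background.

Without infection, E373Q builds up on ribosomal RNA because it lacks the hydrolysis that displaces wild type. In infected cells, host RNA probably fills the protein at the expense of viral RNA. But its constitutive signaling might hold the infection down, and dilution may contribute, so I need to tell these apart.

First I'll measure activity, using 250 ng of each RNA on 2.5×10^5 reporter cells per well in a 24-well plate, read after 24 hours. A GFP pulldown will set the baseline.

Next comes a wild-type dilution series, always made up to 250 ng with uninfected-cell RNA. For a threefold yield gap, the key well holds about 83 ng of pulldown RNA and 167 ng of filler. If that responds and the mutant well doesn't, dilution can't be the whole story. I'll combine the two pulldowns as well, to see whether the mutant material dampens the wild-type response.

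Last, I'll run viral RT-qPCR on inputs and pulldowns, expressing the pulldowns per recovered protein. If the mutant input is low, that points toward suppressed infection. If inputs match but the mutant pulldown is low, capture is reduced, as competition would predict. If capture matches too, I'm left considering dilution, reporter inhibition or bound viral RNA that isn't stimulatory.

I'm writing down high yield and baseline signal for E373Q. I'll measure its viral RNA directly and rely on wild type whenever I need active material.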